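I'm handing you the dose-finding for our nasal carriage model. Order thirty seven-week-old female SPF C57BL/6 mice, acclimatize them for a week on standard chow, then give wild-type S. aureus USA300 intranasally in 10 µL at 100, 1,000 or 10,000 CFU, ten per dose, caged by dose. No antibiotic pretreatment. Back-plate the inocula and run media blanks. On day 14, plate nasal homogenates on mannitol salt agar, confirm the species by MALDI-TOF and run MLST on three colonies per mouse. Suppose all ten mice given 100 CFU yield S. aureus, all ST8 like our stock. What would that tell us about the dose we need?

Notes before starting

Ten out of ten at 100 CFU would be startling. Mice with intact nasal flora usually need inocula in the millions to carry human S. aureus, and often clear it even then. Before believing that result, I need to know how else the organism could reach those plates.

A dilution error would show on the back-plates, and contaminated media would show in the blanks. Mannitol salt agar also grows other mouse staphylococci, including mannitol-fermenting S. xylosus, but MALDI-TOF separates those. Neither explanation worries me.

Shared cages matter more. One colonized mouse could seed its companions, so ten positives might represent only a couple of successful inoculations. That would flatter the dose, although it still requires 100 CFU to have taken somewhere.

Then there are the mice. SPF means free of the organisms on the supplier's exclusion list, and S. aureus is often tolerated. Some breeding colonies carry it persistently, passing it from mother to pup, so a whole shipment can arrive positive. Nothing here samples the animals before dosing, and no group goes uninoculated. MLST looks like protection, and it would expose a common mouse lineage such as ST88. But it reads only seven housekeeping genes, and ST8 is a widespread human lineage that can also enter animal colonies. Three matching colonies per mouse would not prove descent from our tube. Resident ST8 is only a risk, but it competes seriously with success at such an implausibly small dose.

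As designed, then, that outcome would not establish the dose we need, and I am confident I shouldn't report 100 CFU as sufficient. I'll run the titration with two additions. I'll culture nasal swabs and faeces during acclimatization and use only negative cages, and I'll test recovered isolates against our stock for the USA300 markers PVL and ACME before counting any mouse as colonized by us.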